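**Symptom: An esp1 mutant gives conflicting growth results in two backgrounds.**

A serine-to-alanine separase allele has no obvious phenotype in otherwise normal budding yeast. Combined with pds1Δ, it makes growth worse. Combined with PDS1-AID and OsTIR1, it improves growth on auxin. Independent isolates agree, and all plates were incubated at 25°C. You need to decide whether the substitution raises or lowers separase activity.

**Likely cause:** The allele is probably less active. Securin both inhibits separase and promotes its import and activation. Deletion delays anaphase and can be aggravated by either weak or hyperactive alleles, so it gives no direction. A degron may leave a tenth to a fifth of the securin and bring anaphase forward, in which case weaker separase helps. The remnant presumably activates separase without restraining it, though this is unproven.

**What to do:**

1. Assemble wild-type, alanine and phosphomimetic ESP1 in the degron background. Measure remaining Pds1 across a synchronous cycle.
2. Spot dilutions at 25°C with and without 500 µM indole-3-acetic acid. Adjust auxin to give weak but measurable control growth.
3. **Run the deciding control, which is centromeric wild-type ESP1 against empty vector.** If extra ESP1 is harmful on auxin, better growth means less activity and worse growth means more. If it rescues, do not use this rule. If it has no effect, the assay is uncalibrated.
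4. Corroborate excess activity by testing for suppression by a poorly cleaved cohesin subunit lacking its Polo sites.
5. Test each allele alongside wild-type ESP1, using plasmids and heterozygous diploids homozygous for the degron. Harm should increase from weak to wild-type to hyperactive. Either mutant class can be semi-dominant.
6. Add auxin 30 minutes before G1 release and image spindle poles every minute. Elongation is premature if length exceeds 2 µm within 10 minutes of pole separation and 2.5 µm within 15. Resolve disagreements by looking for a metaphase plateau.
7. Measure Smc3-GFP between poles under 2 µm apart. Normal enrichment is about 1.5 times nuclear background, and excess activity lowers it. Unchanged bulk cleavage or arm separation does not exclude hyperactivity.

**Limits:** Support comes from phosphosite alleles in one background at 25°C. Recalibrate for other degrons or temperatures, treat severe alleles cautiously, and do not infer catalytic rate.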